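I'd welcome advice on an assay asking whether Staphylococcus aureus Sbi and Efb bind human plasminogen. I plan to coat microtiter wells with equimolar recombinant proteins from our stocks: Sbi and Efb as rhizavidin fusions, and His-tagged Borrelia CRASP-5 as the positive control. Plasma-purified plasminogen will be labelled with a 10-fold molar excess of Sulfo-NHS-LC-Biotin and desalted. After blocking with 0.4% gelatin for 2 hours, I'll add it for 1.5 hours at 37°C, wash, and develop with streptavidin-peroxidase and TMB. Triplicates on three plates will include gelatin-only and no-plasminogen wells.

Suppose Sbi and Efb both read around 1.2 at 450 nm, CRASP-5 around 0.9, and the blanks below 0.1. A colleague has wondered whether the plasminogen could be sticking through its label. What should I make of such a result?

Your colleague's question depends on what in the wells could recognise biotin. Ordinarily, a few biotins on a protein of about 90 kDa would add little nonspecific stickiness, and low gelatin-only readings would argue against it. Here, though, Sbi and Efb are fused to rhizavidin, an avidin-family protein that binds biotin very tightly. Those wells contain a specific receptor for your label.

A tenfold excess of labelling reagent will probably put several biotins on many plasminogen molecules. One can anchor the molecule to rhizavidin while another recruits streptavidin-peroxidase. To avoid this, nearly all the rhizavidin sites would have to be inactive or already filled with biotin from expression, which you can't assume. Even a modest free fraction could give a strong signal.

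Your controls would miss this. Gelatin-only wells lack rhizavidin, and no-plasminogen wells lack the biotinylated bridge, so both stay low either way. His-tagged CRASP-5 shows that the labelled plasminogen can still bind a real partner, but says nothing about the fusions. Similar readings for two equimolar proteins sharing the same tag also fit capture by that tag.

I would therefore read the 1.2 values as most likely dominated by biotin capture on rhizavidin. Sbi and Efb may well bind plasminogen too, but this result would neither show that nor rank them above CRASP-5. The simplest fix with your existing stocks is to use unlabelled plasminogen and an anti-plasminogen antibody, with no biotin in the detection and with rhizavidin alone or an unrelated fusion as the negative control. Because Sbi binds IgG Fc, use a directly conjugated chicken IgY or F(ab′)2 reagent and keep the no-plasminogen wells. Alternatively, use His-tagged Sbi and Efb in your present format. As a quick check, saturate the coated fusions with free biotin, keep it present during plasminogen binding, and wash thoroughly before adding streptavidin. Signal lost from the fusions while CRASP-5 holds steady was due to the tag.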